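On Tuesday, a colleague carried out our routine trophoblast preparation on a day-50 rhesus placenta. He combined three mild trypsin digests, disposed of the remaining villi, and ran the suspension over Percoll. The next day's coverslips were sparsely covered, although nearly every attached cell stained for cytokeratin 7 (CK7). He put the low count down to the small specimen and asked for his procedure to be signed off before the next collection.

I would change the procedure first, because the discarded villi probably held most of the cells he wanted. At this gestational age, the first three mild digests tend to release debris and scanty cells that attach and freeze badly. The following five can be much more productive, with little of the feared stromal contamination remaining after Percoll and plating.

His stain also cannot establish purity. Roughly half the cells from early digests may express vimentin alongside CK7, and their identity is unknown.

Next time, he should work as follows, with all digestion at 37 °C.

1. Give the washed, minced villi two stationary 10-minute digests, the first in 0.1% trypsin and the second in 0.2%.
2. Agitate for 30 minutes in 0.2% trypsin. Reserve these three harvests for comparison only.
3. Repeat that 30-minute digest five times. Whenever harvesting, allow the fragments to sink, draw off the liquid and bring it to 10% serum.
4. Pellet and combine harvests 4–8, then pass them through gauze and nylon mesh.
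5. Centrifuge for 20 minutes on a 30%/65% Percoll step gradient and wash the interface cells. Seed them on collagen or freeze them in 10% DMSO. Process the comparison pool separately.
6. After 24 hours of culture, co-stain both pools for CK7, vimentin and nuclei, and score 100–200 cells per field. Subtract double-positive cells from CK7-positive cells, divide by total nuclei and multiply by 100. Look for 90% or better.

Support for this split comes from a single laboratory, so he should check where it falls in our hands. Whenever the trypsin lot or timing is new, he should compare the eight harvests individually for purity, yield, attachment and thaw recovery. He should also record elapsed digestion time, because a harsher start could bring the useful cells out before minute 50. Declining yield or a real increase in vimentin-only cells is his signal to stop.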